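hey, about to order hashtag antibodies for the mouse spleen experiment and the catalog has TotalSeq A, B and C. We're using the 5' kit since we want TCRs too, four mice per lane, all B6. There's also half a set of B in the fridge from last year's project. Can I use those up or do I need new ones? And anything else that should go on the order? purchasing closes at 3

You need new ones, in TotalSeq-C. B is made for the capture sequence on 3' gel beads and won't work with the 5' kit, so save it for a 3' project. Order four different anti-mouse TotalSeq-C hashtags, one per mouse, and reuse the same four across lanes. They recognize CD45 and MHC class I and work well on B6 spleen. At up to 0.5 µg per sample, a 10 µg vial of each covers at least 20 stains.

On the 10x side, check that you have the 5' Feature Barcode Kit and Dual Index Kit TN Set A for the hashtag libraries, as these are the easiest to forget. You also need the mouse TCR amplification kit, Dual Index Kit TT Set A for the expression and TCR libraries, and enough library construction reagents for both. Chips are sold separately. Match everything to your kit version, since Next GEM and GEM-X parts differ.

For staining, add mouse Fc block (TruStain FcX PLUS), Cell Staining Buffer, red cell lysis buffer and 40 µm strainers if you're low, and check your SPRIselect and viability dye. If you only care about T cells, add a negative selection kit, since they make up only about a quarter to a third of splenocytes. Any surface antibodies you want to read by sequencing, such as CD4, CD8, CD44 and CD62L, must also be TotalSeq-C.

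On the day, block 1 to 2 million cells per mouse for 10 minutes, stain for 30 minutes on ice, and wash three times before pooling equal numbers. Titrate if you can, as 0.1 to 0.25 µg is often plenty. Spin the antibodies at 14,000 g for 10 minutes at 4°C first to remove aggregates.

If C is backordered, one mouse per lane works without hashtags, at a higher cost. If time is tight before 3, get the four hashtags, Feature Barcode Kit, TN indexes and TCR kit in first.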